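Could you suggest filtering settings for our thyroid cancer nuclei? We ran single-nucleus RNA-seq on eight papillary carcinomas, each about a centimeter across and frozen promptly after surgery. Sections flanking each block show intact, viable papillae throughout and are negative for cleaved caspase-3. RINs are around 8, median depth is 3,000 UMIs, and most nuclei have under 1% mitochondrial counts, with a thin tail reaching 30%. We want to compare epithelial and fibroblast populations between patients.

Use the conventional cutoff of about 5% mitochondrial counts. A much looser limit is useful when a tumor was dying inside the patient, as anaplastic carcinomas often are, because mitochondria-rich profiles can then hold much of the cancer. Your flanking sections show viable tissue without apoptotic staining, so that thin tail is most plausibly cytoplasmic carryover or damage from isolation.

Begin by correcting ambient RNA and removing doublets in each library. Take 500 UMIs and 300 genes as initial lower bounds, and adjust them after viewing the distributions. For every nucleus, work out 100 × mitochondrial UMIs / total UMIs and remove those over 5%. Note the loss per sample, and review the preparation record for any library that loses far more than the others.

Then normalize with SCTransform, cluster and annotate. View the data unintegrated first, because tumor epithelium can differ between patients for real reasons. From there you can go straight to your epithelial and fibroblast comparisons.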